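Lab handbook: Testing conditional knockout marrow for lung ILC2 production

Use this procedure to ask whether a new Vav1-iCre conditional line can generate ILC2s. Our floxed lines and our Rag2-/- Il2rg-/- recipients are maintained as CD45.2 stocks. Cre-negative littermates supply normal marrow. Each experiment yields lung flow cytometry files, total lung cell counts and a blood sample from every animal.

1. Reserve hosts that will receive no marrow. Their lungs may contain a few Lineage- CD127+ cells, some Gata3-high, that would otherwise be mistaken for donor output. Support for this is limited and not all labs see it, so test our colony.

2. Use a donor reporter or congenic host when available, because a label settles origin. CD45.1 competitors leave mutant and host indistinguishable.

3. Give all groups two 200 cGy doses four hours apart, since background must be measured under equal conditioning. Next day, inject two million knockout or Cre-negative cells into each transplant recipient.

4. At six weeks, check blood for donor B or T cells to exclude graft failure.

5. Gate lung Lineage- CD127+ Gata3-high RORγt- cells, then insist on both ST2 and CD25. This step matters most, because the residual host cells express neither.

6. Validate that gate as practically empty without marrow and well populated with Cre-negative marrow. Accept knockout output only when counts and frequencies stand clearly above background, since percentages alone can mislead.

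7. Withhold judgment on Gata3-high cells lacking the two markers until labeling or genotyping identifies them, because arrested or altered donor cells can look the same.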